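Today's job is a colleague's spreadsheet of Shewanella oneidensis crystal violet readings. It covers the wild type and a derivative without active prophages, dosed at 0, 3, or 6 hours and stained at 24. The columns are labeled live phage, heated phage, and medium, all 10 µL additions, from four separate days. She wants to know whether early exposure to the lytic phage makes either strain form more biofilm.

The heated column tempts me as a matched control, but heated stock can raise biofilm in either strain. Dividing by it could erase the very increase she is asking about. I'll use the medium column instead. After subtracting blanks, I'll compute 100 × (live/medium − 1) for each strain, dosing time, and day, then show 100 × (heated/medium − 1) as a second treatment. Results elsewhere are mixed, so I won't presume a bias here. I'll see how far heated/medium sits from one on her plates and tell her.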